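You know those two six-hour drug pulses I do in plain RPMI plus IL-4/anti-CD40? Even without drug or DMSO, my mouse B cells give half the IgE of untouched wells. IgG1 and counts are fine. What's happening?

My best bet is that the pulses remove the glucocorticoids FBS normally supplies. These act directly on mouse B cells to promote IgE switching, apparently by reinforcing CD40 signaling. IgG1 barely depends on them, so normal IgG1 and counts don't clear the medium. The other candidates are missing 2-mercaptoethanol, the washes, which cool the cells and remove conditioned medium, and a slight division delay that counts would miss.

Split one prep into untouched wells and mock pulses in complete medium, plain RPMI, RPMI with 100 ng/mL corticosterone or dexamethasone, RPMI with your usual FBS, and RPMI with 50 µM 2-mercaptoethanol. Keep IL-4, anti-CD40 and solvent constant, and include CellTrace to compare IgE at matched divisions.

If steroid, serum or mercaptoethanol restores IgE, include it in the pulses. If even complete medium gives the drop, handling is responsible, so use warm, equilibrated washes and return the cells to their saved medium. If IgE is normal within each division, try reading a day later.

Steroid lets you stay serum-free without adding protein that binds your drug. Titrate it to match the complete-medium control, since it can overshoot, and give drug and vehicle wells the same dose. Keep steroid-free wells if mechanism matters, because drugs such as NF-κB inhibitors can block its contribution.

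Alternatively, pulse in complete medium and retitrate the drug, since serum binding may reduce its potency, or try 1, 2 and 5% FBS or shorter pulses. Always compare against an identically pulsed vehicle control.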